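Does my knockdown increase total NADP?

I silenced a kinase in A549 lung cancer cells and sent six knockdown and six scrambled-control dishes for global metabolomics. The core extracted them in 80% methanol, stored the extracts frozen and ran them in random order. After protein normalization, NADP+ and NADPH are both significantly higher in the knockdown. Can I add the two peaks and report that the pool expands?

Best answer: Not yet, because this kind of profiling can show a rise when the pool actually fell. The likely reason is that both cofactors degrade and interconvert during generic extraction and storage. A knockdown can alter extract chemistry, for example by depleting glutathione, so losses and ion suppression may differ between groups. Randomization, small p-values and two agreeing peaks cannot exclude that. How often the sign flips is unknown, so test your own cells.

1. Look at nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions in your panel. Disagreement is a warning, but agreement is not proof.

2. Grow about five fresh replicates per group, plus wells for protein and spikes. Calibrating your old extracts cannot restore what they lost.

3. Take most care over extraction. Remove the medium and immediately add cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. After about three minutes on ice, add roughly 9 µL of 15% ammonium bicarbonate per 100 µL. Acid stops enzymes but destroys NADPH if left too long. Centrifuge cold and analyze that day.

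4. Quantify each form by targeted LC-MS against its own fresh curve, ideally with isotope-labeled standards added at extraction.

5. For spare wells from both groups, spike each form separately into the solvent. Recovery is (spiked result − unspiked result) / amount added. Look for conversion into the other form, and require any recovery difference between groups to be well below your effect.

6. Plot (moles NADP+ + moles NADPH) / protein per replicate, with both forms, the fold change and its confidence interval. If the assays conflict, use the validated targeted result and report the discrepancy.

7. If a disputed result implicates the pentose phosphate pathway, label overnight with [1,2-13C]glucose. Lactate M+1/M+2, corrected for natural abundance, approximates oxidative pathway flux relative to glycolysis, though it does not measure pool size. If possible, also see whether overexpressing the kinase reverses the effect.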